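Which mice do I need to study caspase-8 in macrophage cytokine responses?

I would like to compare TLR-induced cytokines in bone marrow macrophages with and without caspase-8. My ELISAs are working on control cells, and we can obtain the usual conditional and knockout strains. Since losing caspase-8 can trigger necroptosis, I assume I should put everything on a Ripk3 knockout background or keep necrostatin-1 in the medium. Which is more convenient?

You may need neither. Both suppress much of the cytokine phenotype, so building them into every culture pushes you toward finding no effect.

Use Casp8 flox/flox LysM-Cre mice and their Cre-negative littermates, and differentiate the marrow in complete DMEM containing 100 ng/mL recombinant M-CSF. Replate on day 6, stimulate on day 7, and collect at 3, 6 and 12 hours. Save necrostatin-1 for parallel wells, at 30 µM from the time of stimulation.

Resist adding a null allele or economizing with L929 medium, because that pairing is associated with failure to recover deleted cells. The suspected reason is that a lone floxed copy is lost early, when progenitors cannot survive without it, so undeleted cells take over. Removing two copies may take long enough to spare them.

This does not work in everyone's hands, and the contributions of genotype and medium have not been separated. Try both together on a small batch, checking PCR, caspase-8 protein, yield and macrophage markers. Run LDH beside your ELISAs, since background death will be higher.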